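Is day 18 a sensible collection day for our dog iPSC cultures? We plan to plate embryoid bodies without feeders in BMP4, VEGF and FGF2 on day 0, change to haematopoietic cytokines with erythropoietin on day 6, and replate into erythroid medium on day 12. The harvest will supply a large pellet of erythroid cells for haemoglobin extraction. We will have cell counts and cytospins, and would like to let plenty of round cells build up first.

Yes, day 18 suits your purpose. Waiting for plentiful round cells causes trouble when the target is the CD34+CD45+ population, which in the line characterised with this protocol appears mainly on days 6–7 and is undetectable by day 9. That would call for a day 7 harvest. You want erythroid cells for haemoglobin, however, and the round cells that build up to about day 18 are almost all erythroid. Replate on day 12 as planned, let them accumulate, and collect your pellet on day 18.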